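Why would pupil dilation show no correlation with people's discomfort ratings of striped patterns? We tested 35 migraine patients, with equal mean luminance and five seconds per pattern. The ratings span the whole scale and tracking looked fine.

Most likely, the stripes drive a constriction that masks any dilation from discomfort. Pupils constrict to pattern onset even at constant mean luminance, by an amount that depends on contrast and spatial frequency, which also drive discomfort. Plot the time course for each pattern and look for a dip in the first two seconds. Score that separately from the mean at three to five seconds, subtracting a 500 ms prestimulus baseline from both.

The analysis is the next suspect if you correlated one average per patient. With 35 people, you only have good power for correlations of about 0.45 or more, and everyone uses rating scales differently. Fit a trial-level mixed model with ratings centred within patient, adjusting for pattern, baseline size and trial order.

Also check whether blinks, squinting or looking away increase with ratings, since good overall tracking can hide selective loss of the worst trials. Then rerun without patients taking drugs that affect the pupil, such as amitriptyline.

If the slope stays near zero with a narrow confidence interval, report that, because visual discomfort need not produce much autonomic arousal. For another run, repeat each pattern about ten times, with eight seconds of grey between presentations and ratings delayed until after offset. You can then test whether the pupil follows discomfort when the image is identical.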